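If a stimulus works poorly, should you turn it up? Fly geneticists use heat to switch on a gene that starts DNA replication. At 37 °C, salivary gland nuclei straggle in, whereas at 35 °C they start nearly together. The hotter pulse probably blocks transcription, with uneven recovery. A trigger, then, can obstruct its own result.

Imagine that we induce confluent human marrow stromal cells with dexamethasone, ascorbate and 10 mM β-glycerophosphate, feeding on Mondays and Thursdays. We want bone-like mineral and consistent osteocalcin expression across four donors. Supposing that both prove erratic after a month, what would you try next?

Notice that we began high and never tried lower. Strong drive often recruits processes that oppose the one we want. Phosphate is our heat, and increasing it could buy precipitate that we would applaud as bone. Indeed, 10 mM sodium phosphate can depress collagen synthesis and osteocalcin.

But we cannot simply turn down a dial, because enzymes set the release from β-glycerophosphate. Free phosphate differs by donor, climbs as cultures mature and drops at feeds, and markers respond to it.

So change the source as well. Use 3 mM sodium phosphate at pH 7.4. Reports from other labs are mixed, so verify that phosphate holds steady in spent medium. Then dissolve the deposits in acid and measure both ions colorimetrically. You are looking for about 1.63 moles of calcium per mole of phosphate.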